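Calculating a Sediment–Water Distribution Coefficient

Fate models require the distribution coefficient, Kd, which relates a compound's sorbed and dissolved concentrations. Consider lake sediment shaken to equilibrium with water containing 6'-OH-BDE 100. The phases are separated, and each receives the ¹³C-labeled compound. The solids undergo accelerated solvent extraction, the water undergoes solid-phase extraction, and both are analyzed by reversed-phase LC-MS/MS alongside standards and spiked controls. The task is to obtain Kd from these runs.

A sound Kd depends on counting two peaks. Native and labeled 6'-OH-BDE 100 each yield a slightly earlier-eluting, unidentified OH-pentaBDE, especially during accelerated solvent extraction. Discarding it as interference wastes signal, and the label compensates only if both forms convert equally and enough parent survives.

1. Establish the product's retention offset by overlaying extracted spikes on a solvent standard. Include it for water only if the water spikes also show it.
2. Use the labeled trace to position the pair in each injection. Require native peaks to coelute and give the confirmation transition.
3. Add parent and product areas within each channel, and divide the native sum by the labeled sum to obtain R.
4. Integrate the calibrants likewise and fit R = a × (native/labeled concentration ratio) + b.
5. Multiply (R − b)/a by the nanograms of label added, then divide by dry grams or liters.
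6. Calculate Kd (L/kg) = 1000 × sediment concentration (ng/g)/water concentration (ng/L).

Quote native spike recoveries for both phases. Sediment values may remain low by almost half, carrying Kd down with them.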